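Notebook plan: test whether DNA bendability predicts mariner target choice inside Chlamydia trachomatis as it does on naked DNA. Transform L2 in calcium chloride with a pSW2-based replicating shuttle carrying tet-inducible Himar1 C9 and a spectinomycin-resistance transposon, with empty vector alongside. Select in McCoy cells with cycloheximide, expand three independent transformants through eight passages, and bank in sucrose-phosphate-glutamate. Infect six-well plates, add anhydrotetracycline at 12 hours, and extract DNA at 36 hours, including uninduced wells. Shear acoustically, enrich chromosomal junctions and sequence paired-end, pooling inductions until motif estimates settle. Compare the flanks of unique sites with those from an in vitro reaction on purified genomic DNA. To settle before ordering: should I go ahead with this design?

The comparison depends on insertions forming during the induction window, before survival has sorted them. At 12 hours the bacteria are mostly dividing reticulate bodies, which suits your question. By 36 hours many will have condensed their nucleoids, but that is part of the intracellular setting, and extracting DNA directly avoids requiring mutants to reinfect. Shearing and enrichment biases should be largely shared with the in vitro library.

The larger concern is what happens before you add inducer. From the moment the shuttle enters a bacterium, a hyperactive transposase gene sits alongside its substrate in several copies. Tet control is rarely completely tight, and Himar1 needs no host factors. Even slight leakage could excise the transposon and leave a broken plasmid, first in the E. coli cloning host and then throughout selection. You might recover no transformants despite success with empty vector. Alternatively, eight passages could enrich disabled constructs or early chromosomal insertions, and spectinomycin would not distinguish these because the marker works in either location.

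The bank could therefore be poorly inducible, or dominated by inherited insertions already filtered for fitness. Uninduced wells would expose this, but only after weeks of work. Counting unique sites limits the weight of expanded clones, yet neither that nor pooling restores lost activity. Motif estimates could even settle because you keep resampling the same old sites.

Do you need so active an enzyme at all? You can gather more sites by inducing more wells, but only from a line that survives expansion. That favours giving up some activity, although tighter repression might seem an equally good answer. Principles alone cannot choose between them. The few experimental results available for this system indicate that, in Chlamydia, C9 under tet control may yield no transformants, and even with an added riboswitch the lines can vanish before an eighth passage. Enzymes lacking one or both hyperactive substitutions propagate stably, although early transposition remains only the presumed explanation.

I would change the transposase before ordering. Use Himar1 E137K with wild-type glutamine at position 131, in the in vitro reaction as well so that the comparison stays matched, and control it on the shuttle with both the tet promoter and a theophylline riboswitch. Your passages alongside empty vector will then test its stability before you bank.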